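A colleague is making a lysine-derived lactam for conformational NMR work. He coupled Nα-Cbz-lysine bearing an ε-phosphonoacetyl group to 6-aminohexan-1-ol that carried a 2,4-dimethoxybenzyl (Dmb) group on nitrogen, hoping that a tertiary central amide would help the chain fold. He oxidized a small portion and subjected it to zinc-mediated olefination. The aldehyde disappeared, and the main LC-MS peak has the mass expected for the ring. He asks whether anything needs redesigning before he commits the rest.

His design can stand. Dmb on a central amide causes trouble in the 12-membered lactams made from 1,2-amino alcohols, because that nitrogen ends up on the aldehyde's α-carbon. Bulk so close to the reacting carbonyl can prevent cyclization, probably by hindering attack, and those precursors should carry Dmb on the lysine ε-nitrogen.

Here the amino alcohol is 6-aminohexan-1-ol. After oxidation, five methylene groups separate the substituted nitrogen from the aldehyde group. Dmb is already remote from the electrophile, and the consumption of aldehyde fits that picture. He should continue in the ordinary way.

1. Confirm that the trial product is monomeric. Inspect the isotope spacing, since a doubly charged dimer can appear at the same mass-to-charge ratio as a singly charged monomer.
2. Oxidize the remaining alcohol for 90 minutes with 1.2 equivalents of Dess–Martin periodinane in dichloromethane, then wash with thiosulfate and bicarbonate.
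3. Prepare a THF mixture of 2.2 equivalents of zinc triflate, 1.2 of TMEDA and 4 of triethylamine. Feed in the crude aldehyde over two hours, to a final concentration of about 5 mM. Slow addition limits reaction between chains.
4. Leave the mixture stirring overnight at room temperature, then work it up and purify the lactam.
5. Check the proton spectrum for the roughly 15 Hz vinyl coupling of an E-alkene.
6. If the NMR work needs the unprotected ring, heat it in 9:1 TFA/thioanisole at 50 °C for four hours to remove both Dmb and Cbz.

Yields typical of 12-membered rings should not be assumed for this larger one, so his isolated trial yield is the best guide to scale. Should it prove too low, small parallel reactions with ε-Dmb and without Dmb would show whether either does better. Nothing he has seen so far calls for rebuilding the precursor.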